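Can a selection rule manufacture its own confirmation? When bacteria are sorted with a sugar-binding protein, species undetected before sorting are often dropped. Rare binders that only sorting reveals are lost, and the final list suggests that binders are all reasonably common.

In computational drug screening, receptor models are often kept only if they hold a ligand in its known pose. This can discard the best model, whose unusual pocket possibly suits other drugs. In each case, the survivors look conventional because they had to.

**Exercise**

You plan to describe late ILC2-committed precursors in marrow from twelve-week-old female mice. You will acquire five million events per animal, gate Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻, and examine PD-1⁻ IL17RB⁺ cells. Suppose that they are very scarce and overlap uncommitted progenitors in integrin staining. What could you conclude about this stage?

**Solution**

A trait being described is also a condition of admission, so exceptions cannot appear. The α4β7 gate corresponds to prior detection or the approved pose, and α4β7-low precursors to the discarded binders and models. You would underestimate the stage and overstate its resemblance to progenitors. Neither finding describes the whole population.

In mouse marrow, α4β7 actually falls with the onset of IL17RB, whereas IL18Rα remains until after ST2 is expressed. Include IL18Rα in the stain and define late precursors as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, leaving α4β7 ungated. Only then count them and compare their α4β7 with that of PD-1⁺ IL17RB⁻ progenitors, which should be brighter.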